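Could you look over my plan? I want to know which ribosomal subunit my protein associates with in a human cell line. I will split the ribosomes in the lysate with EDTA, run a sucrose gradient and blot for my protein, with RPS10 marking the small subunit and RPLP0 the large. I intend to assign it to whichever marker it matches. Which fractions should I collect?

A quick match to RPS10 could label your protein as 40S-bound when it is sitting among much smaller complexes. In HeLa lysate containing CHAPS and heparin, 30 mM EDTA leaves RPS10 undetectable in the 40S peak, and it appears near the top of the gradient. RPLP0 partly separates from the 60S too, at least on columns. Other cells and buffers need their own check.

Run matched untreated and treated lysate, and confirm that EDTA removes the polysome and 80S peaks. Collect everything, including the top. Extract RNA and protein from each fraction, then locate the 40S by 18S rRNA and the 60S by 28S rRNA, alongside absorbance. Do this for each gradient, because EDTA-dissociated subunits sediment more slowly than native ones.

Blot the whole gradient beside input, checking for intact rRNA and full-length proteins so that degradation is not read as release. If your protein moves to the top, subunit binding remains possible, since a true ribosomal protein does the same.

Make your assignment against the rRNA, and keep only markers that follow it.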